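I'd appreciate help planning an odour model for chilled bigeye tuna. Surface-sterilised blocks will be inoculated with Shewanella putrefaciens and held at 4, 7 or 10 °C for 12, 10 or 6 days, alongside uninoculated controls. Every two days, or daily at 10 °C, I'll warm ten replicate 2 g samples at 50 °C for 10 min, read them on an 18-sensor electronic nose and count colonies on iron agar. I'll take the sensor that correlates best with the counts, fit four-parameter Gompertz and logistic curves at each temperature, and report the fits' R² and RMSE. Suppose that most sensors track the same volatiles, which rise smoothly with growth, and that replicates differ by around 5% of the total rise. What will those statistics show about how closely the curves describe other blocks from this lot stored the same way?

Statistics calculated on the fitting data are somewhat optimistic, because a curve absorbs some noise. Here each temperature supplies six or seven time points, including day zero, with ten replicates each, giving 60 to 70 readings for four parameters. The fitted RMSE should understate the true scatter by roughly 3%, and error on new readings should exceed that scatter by roughly 3%. A fitted RMSE of about 4.9% of the total rise would thus become about 5.2% on new samples. Each time-point mean is known to about 1.6% of the rise, and a smooth sigmoid has little freedom to chase noise.

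Choosing the best of 18 sensors could add optimism if the winner owed its place to chance. However, most sensors follow the same volatiles, and the trend is about twenty times the replicate scatter. The choice is among nearly equivalent measures of a strong signal, so little inflation results.

The remaining issue is which scatter the RMSE represents. Fitting only the time-point means would give a much smaller value, roughly 1–2% of the rise, which would not describe individual samples. The fits should therefore use individual readings, with replicates drawn from separate blocks so that variation between blocks is included.

On that basis, the statistics will give a fair, only slightly optimistic account of other blocks from this lot, inoculated and stored the same way. If the rise is reasonably sigmoid, rough expectations are an R² near 0.98 and an RMSE near 5% of the total rise, with about 95% of new readings within 10% of that rise on either side of the curve. Gompertz and logistic curves will probably fit almost equally well, and either should describe the sensor response over the tested period at each temperature.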